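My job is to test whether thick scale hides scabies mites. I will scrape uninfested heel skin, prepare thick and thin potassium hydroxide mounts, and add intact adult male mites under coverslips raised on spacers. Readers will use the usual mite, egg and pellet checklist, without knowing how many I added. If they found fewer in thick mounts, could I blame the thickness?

Expectation could sway a count, but these readers will not know the right answer.

I do notice a detector that recognises limited forms, which can make a change of form look like loss. X-ray scattering does this when β-sheets lack their usual peak, possibly through different packing. In clinical scrapings, the checklist can miss blade-cut mites and hatched shells, losing positives.

For that, something must produce fragments. My scraping ends before the mites go in, the spacers prevent crushing, and males lay no eggs. Every target is therefore in the form that readers know.

Fragment categories would have nothing to catch. I will keep the ordinary checklist, compare the proportions recovered, and read a clear shortfall as thick scale hiding mites.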